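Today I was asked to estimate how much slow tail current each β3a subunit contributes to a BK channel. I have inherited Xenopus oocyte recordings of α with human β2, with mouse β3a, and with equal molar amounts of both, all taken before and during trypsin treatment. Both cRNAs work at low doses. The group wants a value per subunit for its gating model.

Assuming half the subunits are β3a would understate each one's contribution. Although β3a inactivates faster, β2 outcompetes it roughly fourfold or more, leaving equimolar currents β2-like.

I need 4-, 8-, 12- and 24-fold β3a excesses, using the same stocks and oocyte batch. I will convert injected amounts Q2 and Q3 into the effective β2 fraction, p = sQ2/(sQ2 + Q3), fitting one advantage s across all digestion curves for each assembly model. If random mixing holds, I can then relate tail amplitude to the mean β3a count, 4(1 − p).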